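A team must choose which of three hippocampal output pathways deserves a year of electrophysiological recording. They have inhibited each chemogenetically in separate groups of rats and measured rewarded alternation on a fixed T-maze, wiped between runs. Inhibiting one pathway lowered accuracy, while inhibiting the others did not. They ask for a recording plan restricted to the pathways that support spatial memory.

**1. Can they discard two pathways yet?**

No. Partly inhibited rats may alternate by the look and feel of the arms, which wiping preserves, so a contributing pathway could appear dispensable.

**2. What should precede the shortlist?**

They should retest with a cross maze turned unpredictably by 90° or 180° between sample and choice, following at least four drug-free practice sessions. The start stays south, north is blocked, and reward lies opposite the sample's room location.

**3. Which pathways remain candidates?**

Keep any whose inhibition impairs either version relative to virus and vehicle controls, and treat inconclusive results as unresolved.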